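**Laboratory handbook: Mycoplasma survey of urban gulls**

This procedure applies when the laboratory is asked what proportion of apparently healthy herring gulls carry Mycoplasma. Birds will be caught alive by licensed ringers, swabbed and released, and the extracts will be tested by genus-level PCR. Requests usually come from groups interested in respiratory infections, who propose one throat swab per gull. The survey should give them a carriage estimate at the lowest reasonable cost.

1. **Swab both throat and cloaca in the first 15–20 gulls.** In apparently healthy, hunted white-fronted and taiga bean geese, throat swabs miss nearly all the carriers that cloacal swabs find, so common carriage appears rare. Live gulls need not follow the geese, so neither site should be presumed sufficient.
2. **Keep each swab in its own labelled tube.** Pooling would conceal which site gave the signal.
3. **Run the same genus-specific 16S rRNA PCR on both.** Include extraction blanks and positive and negative controls to reveal contamination or a failed run.
4. **Count the gulls positive at just one site, separately for each site.** These are the carriers you would lose by omitting that swab.
5. **Record results as detected carriage, naming the sites.** Negative swabs do not prove that a gull is free of Mycoplasma.
6. **Set the protocol for the remaining birds.** If the cloaca yields carriers and the throat adds few or none, save the cost and take cloacal swabs only. In every other case, continue to take both.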